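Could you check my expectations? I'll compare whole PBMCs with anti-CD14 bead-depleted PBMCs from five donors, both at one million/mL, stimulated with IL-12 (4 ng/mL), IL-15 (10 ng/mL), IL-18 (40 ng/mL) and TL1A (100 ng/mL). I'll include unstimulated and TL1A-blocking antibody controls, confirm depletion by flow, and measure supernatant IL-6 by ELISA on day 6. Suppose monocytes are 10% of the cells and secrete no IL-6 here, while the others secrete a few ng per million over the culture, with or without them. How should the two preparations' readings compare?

Both cultures start at a million cells per mL, so whole PBMCs contain 0.9 million non-monocytes and the depleted preparation contains a full million. That gives a ratio of 1/0.9.

Could monocytes widen the gap by consuming IL-6? A few ng is roughly 10^11 molecules, whereas 100,000 monocytes with a few thousand receptors each offer a few times 10^8 sites. Even turning over every couple of hours for six days, with only partial occupancy at this concentration, they would remove roughly a few percent.

Expect similar readings of a few ng/mL, with the depleted cultures about 11% higher simply through enrichment, a difference that assay scatter could obscure.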